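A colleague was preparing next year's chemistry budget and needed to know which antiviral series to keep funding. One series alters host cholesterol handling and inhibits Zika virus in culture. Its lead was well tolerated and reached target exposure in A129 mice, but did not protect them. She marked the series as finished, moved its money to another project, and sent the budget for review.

The cut is premature. A129 mice lack the type I interferon receptor, and a drug aimed at cholesterol handling could still need that pathway. Before moving the money, test nontoxic concentrations against vehicle in macrophages from A129 and matched wild-type mice. Calculate log10(vehicle titer / treated titer) for each strain and test whether the reductions differ. Inhibition confined to wild-type cells leaves the series unresolved and justifies funding further tests only. Inhibition in both supports her cut. Evidence for such hidden dependence is limited, so let the cells guide the budget.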